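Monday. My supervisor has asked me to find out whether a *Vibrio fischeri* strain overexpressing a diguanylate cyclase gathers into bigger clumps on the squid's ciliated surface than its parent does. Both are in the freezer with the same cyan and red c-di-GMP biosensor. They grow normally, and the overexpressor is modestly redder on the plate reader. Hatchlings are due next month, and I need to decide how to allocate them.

Getting everything from one set of squid is tempting, but identical plasmids don't mean identical side effects. The redder strain makes more reporter, which could loosen its clumps in the animal however healthy its cultures look. That isn't established for every sensor, so I need to check mine. I'll build both strains with just constitutive GFP and give those most of the hatchlings, for all sizes and counts. The rest get sensor versions, dosed and timed identically. Unless a strain's clumps match across labels in area, number and compactness, I won't trust its host ratio.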